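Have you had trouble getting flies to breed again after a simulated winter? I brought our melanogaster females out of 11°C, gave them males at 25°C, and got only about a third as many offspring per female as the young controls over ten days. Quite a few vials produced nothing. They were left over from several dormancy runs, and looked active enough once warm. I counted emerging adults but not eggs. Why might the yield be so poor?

My best bet is the females' age and history. Fertility often recovers only partly after long spells at 11°C, and leftovers from several runs will differ in age, time in the cold and food quality. Young controls exaggerate the gap, and activity says little about the ovaries.

Next is a slow restart. Dormant ovaries need a few days of warmth and protein to produce mature eggs, which eats into a ten day count. The empty vials also suggest that some females never mated or died early. Fresh yeast paste and two or three males aged 3 to 7 days per female help with both the restart and mating. Poor egg viability is also possible, especially if the males had been chilled too.

To separate these, set up 20 to 30 single females from one run, alongside young controls and, ideally, females of the same age kept warm. Transfer every two days for two weeks, recording deaths, eggs, hatching and adults. Rising egg numbers mean delayed recovery, while persistently low numbers suggest a lasting cost. Unhatched eggs point to failed mating or poor egg quality, so dissect barren females and check for mature eggs and stored sperm.

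First, though, recalculate your existing yield without the empty vials. If it approaches the controls, concentrate on mating and survival. If fertile females stay poor, try a shorter winter, around three weeks. In females chilled just after eclosion, arrest tends to be deepest about then and can weaken with longer cold. The timing may differ in your strain, so dissect a sample before rewarming.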